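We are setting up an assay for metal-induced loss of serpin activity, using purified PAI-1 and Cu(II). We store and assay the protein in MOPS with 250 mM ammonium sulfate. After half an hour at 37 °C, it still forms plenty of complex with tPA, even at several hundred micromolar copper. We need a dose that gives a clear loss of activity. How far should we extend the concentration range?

Lower the ammonium sulfate before you extend the range. It keeps PAI-1 active, but it also protects against copper. Halving activity in 30 minutes takes more than 1 mM copper in your buffer, compared with roughly 150 µM at 100 mM salt.

Continue to keep the stock cold in high salt. Immediately before each assay, exchange or dilute it to 4 µM protein in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4 at 37 °C. Reaching that salt level by dilution takes a 2.5-fold step, and you should not assume that a smaller one will do. Count any salt arriving with other additions.

Titrate 5–1000 µM CuSO₄ from pH-corrected solutions for a fixed 30 minutes, then add equimolar tPA and quantify the complex on a non-reducing gel. Normalise background-subtracted bands to a copper-free sample treated identically, and interpolate your dose on a log concentration axis.

Those midpoints are provisional. Run the first titration at both salt levels, each with its own control, to establish that your protein regains its sensitivity.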